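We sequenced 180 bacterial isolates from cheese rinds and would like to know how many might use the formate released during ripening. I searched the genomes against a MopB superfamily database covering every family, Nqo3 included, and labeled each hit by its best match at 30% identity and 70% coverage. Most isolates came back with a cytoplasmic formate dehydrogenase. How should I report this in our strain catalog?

Check the metal ligand in every hit, however high its score, before cataloging anything. The complex I subunit Nqo3/NuoG shares this enzyme's fold but lacks its cofactor, and can receive its label even with Nqo3 in the database.

Translate the full genes, preserving selenocysteine, and align them with characterized members of both families. Locate the metal-ligand column from a known structure, avoiding the iron-sulfur cysteines. Keep sequences with cysteine or selenocysteine there, exclude well-aligned ones with neither, and mark the rest unresolved. Report carriers with and without unresolved sequences, as genetic potential only.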